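A system with strength in reserve can be weakened without showing it. Hybrid male fruit flies given a chromosome segment from another species may still reject its females completely, probably because several redundant cues sustain the refusal. Their shifted preference emerges with a harder decision: whether to court hybrid females.

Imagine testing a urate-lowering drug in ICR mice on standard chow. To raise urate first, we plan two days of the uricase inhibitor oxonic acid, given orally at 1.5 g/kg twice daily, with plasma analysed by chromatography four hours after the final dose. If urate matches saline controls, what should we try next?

As with the flies, the test may be too easy to expose a partial defect. The inhibitor is the chromosome segment, and steady urate the unbroken refusal. The reserve here is probably uninhibited uricase, which keeps destroying urate and leaves even a good drug little to lower. Making this test harder means supplying more urate.

Try adding its precursor, inosine, at 1.5 g/kg per dose, but expect only about 120 µM, the bottom of the normal human range. Results vary among laboratories, and in Kunming mice a week of oral inhibitor alone at 250 mg/kg daily can raise urate, alongside kidney injury. Before testing the drug, therefore, pilot saline, each compound and the combination, drawing blood one, two, four and eight hours after dosing.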